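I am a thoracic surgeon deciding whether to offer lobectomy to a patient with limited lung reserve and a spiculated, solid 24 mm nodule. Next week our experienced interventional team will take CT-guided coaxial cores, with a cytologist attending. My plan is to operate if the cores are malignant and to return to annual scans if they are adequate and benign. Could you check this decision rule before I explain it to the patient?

The benign branch is unsafe. About one in ten cancers in such nodules is absent from the core report, and some of those reports describe adequate, benign tissue. Improve the biopsy before resting an operation on it.

Ask the radiologist to take the usual cores and then, if the patient is stable, aspirate through the introducer before removing it. Part of that aspirate should go into 10% formalin for a cell block, even if the cores look excellent. No second needle is needed.

The block cannot replace cores, since alone it misses about three cancers in ten. However, it is positive in about half of the cancers that cores miss, and roughly a third of those rescued diagnoses come with benign-reading cores.

Wait for both reports. If either shows malignancy, proceed to staging and assessment for resection, without letting a benign core outvote the block. If neither does, remember that one cancer in twenty still slips through, and take this spiculated nodule to your multidisciplinary meeting for repeat biopsy or limited diagnostic resection.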